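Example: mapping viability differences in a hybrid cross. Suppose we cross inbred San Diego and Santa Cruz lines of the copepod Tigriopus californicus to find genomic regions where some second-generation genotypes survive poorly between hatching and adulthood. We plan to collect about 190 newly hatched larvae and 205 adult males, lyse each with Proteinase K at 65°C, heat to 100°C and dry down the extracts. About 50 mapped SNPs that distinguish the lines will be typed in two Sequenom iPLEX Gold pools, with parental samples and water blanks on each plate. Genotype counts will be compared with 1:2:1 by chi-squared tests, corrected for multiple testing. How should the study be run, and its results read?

A newly hatched larva supplies far less DNA than an adult, and your preparation removes nothing from the lysate. Boiling inactivates Proteinase K, but also damages some template, while drying concentrates salts and any detergent, which can impair PCR and mass spectra. Weak samples may then lose an allele, turning heterozygotes into homozygotes mainly among larvae. Losing 10% of heterozygotes to one homozygote would shift 25:50:25 to 30:45:25, which is too little to pass your corrected threshold alone but enough to bias a stage comparison. Around 20 to 25% could create a significant hit. That is plausible for a few assays, and homozygous parents and water cannot reveal it. True selection should also affect linked neighbours, whereas assay failure usually will not.

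Collecting only males is a more fundamental problem. Sex in this species is polygenic and environmentally influenced, and your larvae include both future sexes. An allele that favours male development will be enriched in adult males even if nobody dies. For example, genotypes that become male 65%, 50% and 35% of the time would give about 33:50:17 among males, resembling a nearly twofold survival difference between homozygotes. Such loci could well segregate between these divergent lines, and linked markers would agree just as they do under selection.

I would add about 200 adult females from the same cohorts and record the sex ratio. Rinse animals, separate clasped pairs, keep heating brief and mix stages across plates. First validate every assay on known heterozygous F1 larvae and adults, processed identically, and drop those that miscall them.

Compare adults directly with larvae, as well as testing 1:2:1. Distortion already in larvae indicates genotyping error or events before hatching. Opposite shifts in males and females suggest sex determination, although sex-specific survival can contribute. Read a region as affecting post-hatching viability when linked markers shift between larvae and adults pooled at their actual sex ratio. With males alone, those regions remain candidates for either survival or sex determination.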